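A hasty reader of aphid weights could conclude that a plant virus gene does nothing. On plants deficient in RNA silencing, aphids grow poorly whether or not the virus carries it. Yet without the gene they are deterred from feeding, whereas with it they feed and are apparently poisoned.

An antibiotic can be dismissed just as quickly. A soil bacterium missing the first gene for making it produces none in culture but still protects roots. Its remaining enzymes probably finish the compound from an intermediate found in the surroundings.

In both cases, the outcome survives a deletion, and the measurement cannot reveal which route produced it.

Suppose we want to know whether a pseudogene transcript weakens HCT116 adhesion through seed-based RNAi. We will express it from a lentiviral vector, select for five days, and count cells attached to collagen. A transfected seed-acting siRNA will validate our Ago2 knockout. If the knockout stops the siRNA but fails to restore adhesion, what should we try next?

This design also pairs a single deletion with an endpoint that another route could sustain.

| Case | Removed | Outcome | Possible second route |
|---|---|---|---|
| Aphids | Viral gene | Poor growth | Deterrence |
| Roots | First enzyme | Protection | Borrowed intermediate |
| HCT116 | Ago2 | Weak adhesion | Other Argonautes |

RNAi could thus be wrongly excluded. Like the bacterial culture test, the siRNA confirms the block under different conditions from the experiment.

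Ago2 loss can abolish a transfected siRNA's seed effect while sparing expressed shRNAs. Reports conflict, so test your own cells. Express two or more known seed-acting shRNAs and a scrambled control from comparable vectors, with the same five-day selection. Verify expression and compare within each genotype. Continued weak adhesion counts against RNAi only if these shRNAs fail. If they work, remove Ago1 and Ago3 too, measure Ago4, and repeat the controls.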